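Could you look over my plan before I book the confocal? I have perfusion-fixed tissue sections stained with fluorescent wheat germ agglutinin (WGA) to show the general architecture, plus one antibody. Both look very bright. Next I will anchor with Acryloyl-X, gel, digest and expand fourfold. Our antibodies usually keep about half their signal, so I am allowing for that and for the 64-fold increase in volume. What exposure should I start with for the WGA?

Your architecture label is WGA, which has few lysines for Acryloyl-X to anchor. Much of it can wash out, so neither today's brightness nor your antibody figure predicts the exposure.

Stain fresh sections with biotinylated WGA, wash, and apply acrylamide-modified streptavidin before gelation. The streptavidin copolymerizes, holding the pattern even if WGA leaves. Anchor, gel and digest as planned, wash out the protease, add a biotin-coupled fluorophore, wash and expand.

Results are mixed between labs, so compare a pilot with your direct stain and a no-WGA control. Set exposure from that expanded pilot.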